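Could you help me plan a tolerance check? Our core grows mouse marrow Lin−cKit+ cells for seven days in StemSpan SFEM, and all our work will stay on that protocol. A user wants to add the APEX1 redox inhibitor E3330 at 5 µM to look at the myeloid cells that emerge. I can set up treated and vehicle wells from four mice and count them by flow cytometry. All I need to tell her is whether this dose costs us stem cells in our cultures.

Run the check in SFEM, exactly as your core normally grows the cells.

The medium becomes a trap when someone wants to know whether stem cells need APEX1 redox activity. E3330 roughly halves mouse phenotypic stem cell yield in polyvinyl alcohol (PVA) medium but causes no detectable defect in SFEM, so that question requires PVA. You are asking whether one dose harms cells in a protocol you will keep using, and only that protocol can tell you.

Divide each mouse's cells between 5 µM E3330 and matched vehicle, seed equal numbers, and keep the drug present through your usual feeds. On days 3 and 7, record viability and the absolute number of Lin−Sca-1+cKit+CD150+CD48− cells per well, since percentages can conceal a loss. Divide each treated count by the vehicle count from the same mouse, and agree with your user how much loss would matter.

If the loss exceeds that amount, lower the dose. Otherwise, tell her that 5 µM is tolerated in your SFEM protocol and let her proceed.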